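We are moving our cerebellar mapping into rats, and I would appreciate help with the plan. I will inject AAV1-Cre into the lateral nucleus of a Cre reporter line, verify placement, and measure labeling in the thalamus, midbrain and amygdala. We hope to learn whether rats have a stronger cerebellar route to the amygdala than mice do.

Establish where any amygdala label originates before comparing species. Experience with AAV1-eGFP-Cre in Ai14 mice is that even well-placed injections tend to infect some neurons in the parabrachial nucleus, which supplies the amygdala. Check for this in your rats by sectioning through that entire nucleus on the injected side and surveying its targets. Reporter in parabrachial cells is not decisive alone, since they also receive cerebellar axons. Go ahead with the established thalamic and midbrain targets, but hold the amygdala comparison until retrograde tracing has verified each link of the proposed route.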